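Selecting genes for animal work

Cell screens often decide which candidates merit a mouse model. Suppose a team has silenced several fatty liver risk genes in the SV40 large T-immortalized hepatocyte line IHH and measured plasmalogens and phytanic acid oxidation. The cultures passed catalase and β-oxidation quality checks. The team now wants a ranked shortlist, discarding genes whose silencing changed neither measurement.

No gene should be discarded on these data. IHH lacks PEX7, leaving PTS2 enzymes cytosolic and both readouts markedly low before silencing, so true effects can vanish. Catalase import and β-oxidation are spared. Because this knowledge derives from one stock, check the screened cells for diffuse thiolase alongside punctate catalase. Rank the genes only after repeating α-oxidation in HepG2 or control skin fibroblasts, and plasmalogens in fibroblasts. HepG2 may itself contain very little plasmalogen, and qualifies for that readout only if it measures up to fibroblasts in the same assay.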